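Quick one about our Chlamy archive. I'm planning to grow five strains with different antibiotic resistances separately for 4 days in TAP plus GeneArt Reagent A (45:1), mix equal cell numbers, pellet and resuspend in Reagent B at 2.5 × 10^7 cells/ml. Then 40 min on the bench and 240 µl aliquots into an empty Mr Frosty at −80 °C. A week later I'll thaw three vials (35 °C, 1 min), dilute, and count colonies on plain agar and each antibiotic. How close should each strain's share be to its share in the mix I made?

Each strain's final share is its starting share multiplied by the fraction of its cells that make it to a colony, relative to the other strains. Losses only cancel if all five suffer them equally.

Growing them separately and then counting removes growth rate differences, though a clumpy or palmelloid strain will give fewer colonies per counted cell. Strong swimmers can escape a soft pellet, and cells can settle during the 40 minutes on the bench. Those losses should be modest if you decant promptly and mix before aliquoting.

The big loss comes at freezing and thawing, where commonly only a minority of Chlamy cells survive. Survival depends on the wall, cell size, cryoprotectant tolerance and growth phase, and your strains may differ in all of these after four days. With most cells dying, there is plenty of room for unequal survival. As an illustration, if one strain survives at 5% and the other four at 25%, its share drops from 20% to under 5%. Differences of that size are plausible, especially with different backgrounds or a wall-deficient strain. Sharing a vial equalizes the cooling but not the tolerance, so all three vials could agree and still be skewed.

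Finally, freshly thawed cells may form colonies less efficiently on antibiotic than on plain agar, which would make a surviving strain look lost. If the five selective counts add up to about the plain count, that loss is small. Otherwise, patch colonies from plain agar onto each antibiotic.

So I wouldn't expect the shares to stay near 20%. Some will probably shift substantially, perhaps severalfold, though only the test will tell you which. Plate the mix on all six media just before freezing and compare each strain's counts before and after. For the archive, freeze the strains separately, then revive and mix them when you need known proportions.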